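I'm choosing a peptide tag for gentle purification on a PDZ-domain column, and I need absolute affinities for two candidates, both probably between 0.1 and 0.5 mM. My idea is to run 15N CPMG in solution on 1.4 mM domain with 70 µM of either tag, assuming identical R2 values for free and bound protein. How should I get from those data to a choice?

Get a separate Kd for each tag from an HSQC titration reaching about 95% saturation, and compare it with the CPMG value. Fit quality and correct shift differences cannot replace this check. The HSP27 α-crystallin domain offers both with IxI/V peptides, yet its identical-R2 Kd is some tenfold too high. The evidence stops at that domain, and your PDZ may behave perfectly well.

Look at the binding-site peaks in the final spectra. Recovered peaks and matching affinities support your simple model. Persistently weak peaks with mismatched affinities call for checking how much active tag and domain you really have, and whether lineshape analysis with binding exchange included still needs fast bound-state relaxation.

If those checks hold up, set the bound fraction to [b − √(b² − 4DT)]/(2D), where D is total domain, T is total tag and b is D + T + the titration Kd. Refit with that fraction constant and bound R2 free. This fit merely inherits its affinity, so wherever the methods conflict, choose your tag on the titration values.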